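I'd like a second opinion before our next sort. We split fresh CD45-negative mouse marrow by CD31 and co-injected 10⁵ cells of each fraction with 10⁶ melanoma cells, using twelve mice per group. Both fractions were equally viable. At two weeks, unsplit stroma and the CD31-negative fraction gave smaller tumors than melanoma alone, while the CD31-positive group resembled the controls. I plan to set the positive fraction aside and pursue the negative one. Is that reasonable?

Your plan is sound. I would hesitate if the inactive fraction had been tested only at a high dose. Fresh marrow stroma that restrains tumors at one cell per ten can do little at parity and nothing at twofold excess, and such a failure should be retested with fewer stromal cells. You used 10⁵ against 10⁶, which is already one per ten, and your other groups show that the assay could detect suppression. The straightforward reading stands.

First, repeat the comparison with an independent marrow preparation at the same cell numbers. Stromal suppression has not been consistent between laboratories, so this checks that it is dependable in yours.

Next, divide the CD31-negative cells by CD105. Inject 10⁵ of each subset with 10⁶ melanoma cells, keeping the parent fraction as a positive control. Include melanoma alone and an equal number of CD45-positive cells as negative controls, and weigh tumors blind at two weeks.

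Finally, describe the CD31-positive fraction as showing no detectable suppression at the dose tested, and move on.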